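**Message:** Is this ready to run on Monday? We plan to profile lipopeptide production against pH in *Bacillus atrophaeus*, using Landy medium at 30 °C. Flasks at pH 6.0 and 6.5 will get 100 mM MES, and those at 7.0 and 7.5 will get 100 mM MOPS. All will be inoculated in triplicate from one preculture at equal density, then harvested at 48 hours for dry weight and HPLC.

**Reply:** Most reviewers would ask about inoculum variation, which your common preculture takes care of. I am more interested in the bulk ingredient that changes along with your variable. Substances present in such amounts can have effects well beyond their assigned job, and those get attributed to whatever you meant to test. Neuroscientists face this when vesicles fail to acidify fully in a chloride substitute: chloride gets the credit, yet reducing the HEPES buffer lets acidification finish.

In your design, every acidic culture is also a MES culture. Should MES inhibit production, you would see a convincing jump between 6.5 and 7.0, and might abandon your best pH.

I would revise it first. MES at 100 mM can suppress *B. subtilis* lipopeptides, leaving around a sixth as much mycosubtilin as MOPS at the same starting pH. That rests on one strain, so for yours it remains a suspicion. Put the whole series in 100 mM MOPS, keeping one extra MES set at 6.5 as the check. Accept slightly more drift there, expect more still from 6.0, and measure it. Also sample every 12 hours until at least 72, and longer if titres are rising, because surfactin can accumulate after your planned harvest while mycosubtilin can peak and then drop.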